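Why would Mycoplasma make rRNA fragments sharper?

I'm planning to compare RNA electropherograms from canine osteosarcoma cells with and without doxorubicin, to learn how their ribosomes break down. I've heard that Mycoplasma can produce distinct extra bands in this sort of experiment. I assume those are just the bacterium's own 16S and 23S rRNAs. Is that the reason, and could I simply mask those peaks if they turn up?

Nobody knows how infection produces the bands, and masking them is no solution. In doxorubicin-treated A2780 ovarian cancer cells, clean cultures give diffuse fragments, while infected ones give a few discrete bands. At least some fragments between the 28S and 18S peaks in that line come from the host's 28S rRNA, so you could be deleting host signal as though it were bacterial.

The change in pattern is established only for that line and drug, but testing is cheap, so test your dog cells whatever their traces look like. Run a Mycoplasma PCR on the very culture you extract, with positive and negative controls. Include untreated cells and several doses and times, too. If the untreated RNA stays intact and a smear builds with exposure, that points to treatment, although it doesn't rule out infection.

With a negative PCR, interpret the traces as they stand and follow up any sharp, treatment-dependent bands as possible specific cleavage. With a positive one, redo the experiment in never-infected cells, or antibiotic-cured cells that retest negative, and use those traces.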